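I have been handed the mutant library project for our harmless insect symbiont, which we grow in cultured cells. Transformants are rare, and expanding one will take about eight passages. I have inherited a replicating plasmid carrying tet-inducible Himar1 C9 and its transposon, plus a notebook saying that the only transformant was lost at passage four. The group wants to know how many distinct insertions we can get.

I need the strongest enzyme that survives eight passages. C9 would suit a quick expansion on a temperature-sensitive donor, but this loss hints at leaky transposition, whose damage accumulates every generation. I can compensate for lower activity with more cells only if I have a living strain.

I will therefore build E137K, retaining glutamine 131, under tet and theophylline riboswitch control. Its track record is in Chlamydia, so I will check eight selective passages against empty vector before inducing and counting unique chromosomal junctions. Q131R alone and wild type are my reserves.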